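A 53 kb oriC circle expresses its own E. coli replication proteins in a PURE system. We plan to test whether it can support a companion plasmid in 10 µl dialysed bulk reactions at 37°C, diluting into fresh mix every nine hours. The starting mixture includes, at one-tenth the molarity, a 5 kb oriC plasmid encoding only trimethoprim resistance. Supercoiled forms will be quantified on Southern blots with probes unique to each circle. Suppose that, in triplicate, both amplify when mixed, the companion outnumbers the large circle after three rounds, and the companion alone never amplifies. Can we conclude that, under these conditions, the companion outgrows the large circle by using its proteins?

The companion starts at one-tenth the molarity and ends in the majority, so its relative abundance rises more than tenfold, or at least about 2.2-fold per round. That is only a little over one extra doubling every nine hours, which is plausible for a circle needing a tenth as much synthesis per copy. Dilution removes both circles in the same proportion, and even picomolar DNA in 10 µl means millions of molecules, so drift cannot explain the shift, particularly in triplicate.

I wonder whether the blot could produce it. Large circles transfer less efficiently and nick more readily during handling, and the two probes may differ in sensitivity. But a fixed bias affects the starting mixture as well as the final one, so it cancels in the enrichment. Nicked or catenated large circles could accumulate during the reaction, but to erase the advantage, their supercoiled fraction would have to fall more than tenfold relative to the companion's, even while their supercoiled product was amplifying. Forks should cross either circle within minutes, so little of the DNA should simply be caught mid-replication after nine hours. Any persistent failure to finish daughter circles is itself part of the competition I am measuring.

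Next I need the source of the companion's replication machinery. Contaminating activity in the PURE mix would also amplify the companion alone, and that never happens. Its resistance gene encodes a dihydrofolate reductase, which cannot replicate DNA. The large circle encodes the proteins that act at oriC, and in a bulk reaction these diffuse across millimetres within hours, while the dialysis membrane retains them. Even some preference for acting near their template would leave the companion dependent on the share that reached it.

I see little risk in the proposed reading. Under these conditions, and measured as completed supercoiled circles, the companion outgrows the large circle by using its proteins, and I would go ahead as planned.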